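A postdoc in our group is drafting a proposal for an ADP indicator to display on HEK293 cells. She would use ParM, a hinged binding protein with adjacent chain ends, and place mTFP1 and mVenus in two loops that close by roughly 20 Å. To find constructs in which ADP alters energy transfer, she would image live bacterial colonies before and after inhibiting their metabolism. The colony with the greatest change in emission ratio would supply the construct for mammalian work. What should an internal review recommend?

The main revision is to add fusions to ParM's chain ends. These give a working sensor and more candidates in bacterial screening than the proposed loop insertions. Energy transfer responds to fluorophore angle as well as spacing, and a design based only on loop travel would miss this sensor. Whether the ends also surpass other insertion sites is unsettled.

She should make small end-fusion and loop libraries from the same 25 pairs. These come from crossing five forms of mTFP1 with five of mVenus, namely the native protein and four circular permutants, which have their chain ends relocated.

The screen also needs changing. Both ATP and acidity affect the end-fused ParM sensor, so a response to metabolic inhibition need not reflect ADP. She should test equal numbers of desalted lysates with and without ADP at constant pH. Desalting removes cellular nucleotides that could saturate the sensor. Clones qualify when donor and acceptor peaks move in opposite directions on repeated testing, whichever one rises.

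The best should be purified and compared with a nonbinding mutant. If the mutant responds, she must correct the assay. If neither library responds, she should check binding and try other sites.

For confirmed hits, she should vary each linker over three, five and seven residues, and demonstrate reversible energy transfer changes by donor lifetime. Titrations with ADP, competitors and mixtures come next. ATP belongs among them, since about 50 μM abolishes the purified end fusion's ADP response.

Finally, she must recalibrate on the cells. ADP raises the end fusion's donor-to-acceptor ratio by up to about 10% in solution, but on HEK293 surfaces the response is about half as large and requires more ADP.

We recommend proceeding with both libraries, then taking the end fusion into cells unless an insertion responds better.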